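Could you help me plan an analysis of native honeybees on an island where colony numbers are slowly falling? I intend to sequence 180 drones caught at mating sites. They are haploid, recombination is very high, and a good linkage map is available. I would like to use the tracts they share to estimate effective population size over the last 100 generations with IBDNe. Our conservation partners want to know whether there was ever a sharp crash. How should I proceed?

Find out first whether your pipeline draws a crash when none occurred. In simulations of shrinking Plasmodium falciparum populations, which also recombine heavily, IBDNe often shows a false dip about 20 generations ago. Tracts from ancestors under 1.5 generations back cause part of it, and removing them greatly reduces it. Results differ from lab to lab, and you can't assume the same benefit in bees, so test it as follows.

1. Simulate a smooth decline with your map, markers and sampling. Include haplodiploid inheritance and the chance of catching drones from the same queen. Save the genealogies.
2. Extract the true tracts, and also call tracts from the simulated genotypes. In the parasite, hmmIBD with a 2 cM minimum works for phased haploid genomes at about 25 SNPs per cM. Check its accuracy on your simulated drones.
3. Make filtered copies by removing true tracts younger than 1.5 generations and any calls overlapping them in the same pair.
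4. Run IBDNe on all four sets. If filtering shrinks a dip, relatives could explain a similar one on the island. If only called tracts still dip, suspect the caller. If true tracts still dip, suspect the estimator or sampling.
5. Turn to the real drones, whose tract ages are unknown. Pruning until no pair shares over half its genome removes the closest relatives, although parasite field curves still dip afterwards for unknown reasons. If your simulations implicate relatives, try stricter pruning first. Its value is unproven, so compare thresholds against the simulated history.

Don't rely on raising the minimum to 4 cM. Brothers' long tracts would remain, and your older estimates could become too low or imprecise.

Give your partners the broad trend, with any dip near generation 20 marked as a possible artifact. Announce a crash only if independent evidence, such as hive registers, supports it.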